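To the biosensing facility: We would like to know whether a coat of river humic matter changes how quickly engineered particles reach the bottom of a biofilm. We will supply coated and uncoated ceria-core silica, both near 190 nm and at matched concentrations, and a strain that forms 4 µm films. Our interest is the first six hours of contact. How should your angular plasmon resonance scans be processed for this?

Thank you for the details. You want to time an arrival inside a soft, living layer. Whenever such a layer can thin out locally, a signal that totals everything present may show the arrival late, or miss it entirely.

Our usual output, the resonance angle, totals particles and biomass within roughly 400 nm of the gold. It can slide downward for about eight hours whether the particles get there or not, probably as the biomass loosens. Both your samples could appear excluded, and any effect of the coat would be lost.

We suggest following how shallow the dip becomes, since minimum reflectivity reveals penetration earlier. We would skip waveguide tracking, because that feature can be dim in thin films and disappear partway through. We will inject once angle and reflectivity stabilise, fit each dip locally on its original scale, and report changes from injection after subtracting a particle-free control. Please send enough for triplicates, so that we can compare the onset and rate of sustained reflectivity rises. Also arrange confocal imaging of particle depth, because film restructuring, or light absorption by the humic coat, could contribute to a rise.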